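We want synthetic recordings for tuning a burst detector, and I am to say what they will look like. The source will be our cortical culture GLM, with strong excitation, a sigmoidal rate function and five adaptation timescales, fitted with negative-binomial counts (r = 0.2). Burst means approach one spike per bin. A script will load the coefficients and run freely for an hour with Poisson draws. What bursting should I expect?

The coefficients were learned with one kind of scatter and will run with another, and each draw feeds the next. I need to ask where the two kinds differ. If they differ mostly in a self-sustaining, saturated state, the extra scatter can do little to raise activity, but can knock it down.

My first instinct is that less noise means fewer ignitions. Yet the variance ratio is 1 + λ/r, only 1.2 at a quiet mean of 0.04, and six at a mean of one. The script mostly changes the inside of bursts, removing strings of zeros that probably let excitation die away. We would tune the detector on overlong events, and it might then reject short real ones.

My forecast is frequent bursts that last too long, because negative-binomial noise appears chiefly to stop them. Sparse bursting belongs to a different operation, refitting under a Poisson likelihood. The evidence is qualitative, so I can't give a factor for the lengthening. Before we generate the hour, I'll have the script multiply each rate by a fresh Gamma(shape 0.2, scale 5) draw for every electrode and bin, which restores the fitted distribution, and check burst durations against the recording.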